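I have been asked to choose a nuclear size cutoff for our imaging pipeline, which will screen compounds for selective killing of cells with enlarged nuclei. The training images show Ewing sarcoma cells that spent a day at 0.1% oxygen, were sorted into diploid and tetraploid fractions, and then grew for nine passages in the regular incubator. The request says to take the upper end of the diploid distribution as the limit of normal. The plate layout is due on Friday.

Every hit will depend on what I call normal, and these diploids went through hypoxia too. Their label records their DNA content nine passages ago. Such cells can develop enlarged nuclei during later growth in normal oxygen, approaching their tetraploid siblings, while never-hypoxic diploids stay unchanged. A cutoff drawn from them could classify most enlarged nuclei as normal.

So I need sorted diploids that were never exposed, also at passage nine. Unexposed parental cells are my fallback. After checking that this reference has held its size since early passage, I will express each nucleus as log2(area / reference median) and put the cutoff at the reference's 95th percentile.

Before plating, I will remeasure diploid and tetraploid fractions from both oxygen histories and confirm ploidy by DNA cytometry. If the screen needs exposed cells that are still diploid, I will use an early vial and verify it.

The evidence for this drift comes from one line, so ours may differ. Comparing early and current images will tell me before I fix the cutoff.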